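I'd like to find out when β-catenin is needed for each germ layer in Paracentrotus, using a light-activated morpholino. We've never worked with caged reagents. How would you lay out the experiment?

I'd inject unfertilized eggs and uncage groups before fertilization, 20 minutes afterward, and at the 16-cell, 60-cell, early, late and mesenchyme blastula stages, with about 50 embryos each, repeated over three females. The first group is essential: fertilization triggers a burst of β-catenin translation, and about 20 minutes' worth can activate skeletogenic genes even in embryos that end up animalized.

First confirm that the ordinary morpholino animalizes embryos, starting your titration around 0.1 to 0.5 mM in the needle. Then find the shortest 365 nm exposure before fertilization that reproduces this and abolishes alx1 with the caged version. Work under red or amber light, including at the injection microscope, and always include injected dark controls and uninjected UV controls.

Score alx1 for skeletogenic mesoderm, gcm for nonskeletogenic mesoderm, foxA for endoderm and foxQ2 for apical ectoderm expansion.

Uncaging only stops new synthesis, so your windows describe production. Estimate how long nuclear β-catenin lingers with a tagged version carrying the target site, or immunostain if you can validate an antibody. If that lag is long, timed C59 treatment offers a cross-check for steps requiring Wnt secretion.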